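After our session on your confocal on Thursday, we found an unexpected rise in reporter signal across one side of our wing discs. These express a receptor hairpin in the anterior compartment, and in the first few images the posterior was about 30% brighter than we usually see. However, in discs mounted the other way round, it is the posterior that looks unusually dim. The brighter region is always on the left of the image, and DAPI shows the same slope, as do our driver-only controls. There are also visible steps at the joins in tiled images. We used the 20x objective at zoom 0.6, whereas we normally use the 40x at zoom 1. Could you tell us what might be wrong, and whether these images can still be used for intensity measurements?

This is almost certainly uneven illumination or light collection across our microscope's field. The slope follows the image rather than the disc, appears in DAPI and controls, and produces steps between tiles. Zoom 0.6 scans the edges of the field, where performance falls off, and a one-sided slope suggests that an alignment error may be contributing. A tilted sample is less likely, given that the bright side never changes.

We can check by imaging a uniform fluorescent slide with the 20x at zooms 0.6 and 1, then with your usual 40x settings. If the slope disappears on zooming in, simply avoid the lowest zoom. If it persists only with the 20x, we should clean and reseat that objective. If both show it, the alignment needs attention.

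Please don't measure intensities from the images as they stand. They may be recoverable if they are unsaturated and we collect flat-field references for each channel with Thursday's settings, before anything is adjusted. Subtract the detector offset from both, divide each raw tile by the normalized reference, and then stitch. The correction has worked if the seams vanish and oppositely mounted discs give matching posterior-to-anterior ratios. DAPI is a poor substitute because shading varies with wavelength.

For final numbers, I would reimage your slides at 40x and zoom 1, with discs centered and controls in the same session.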